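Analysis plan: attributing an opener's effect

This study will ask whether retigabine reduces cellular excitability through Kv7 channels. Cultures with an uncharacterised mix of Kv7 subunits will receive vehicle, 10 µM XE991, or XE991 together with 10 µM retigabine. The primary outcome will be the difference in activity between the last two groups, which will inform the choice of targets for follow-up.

Activity alone cannot assign the target. At these doses, cloned Kv7.3/Kv7.5 is only partly blocked and retigabine drives its current above baseline, although Kv7.4 barely recovers. If Kv7.5's relative resistance to XE991 underlies this, cultures expressing it may be especially susceptible. Given the variation between laboratories, we will record Kv7 current in our own cells under assay conditions, in vehicle, in XE991 until stable, and in both drugs. We will follow up other targets only if retigabine reduces activity while that current remains almost completely blocked.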